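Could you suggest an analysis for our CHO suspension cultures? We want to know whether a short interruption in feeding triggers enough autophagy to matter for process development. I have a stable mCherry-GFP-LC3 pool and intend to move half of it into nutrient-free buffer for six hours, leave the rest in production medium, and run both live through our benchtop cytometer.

The natural first move is to divide red by green, trusting red to report expression alone. That can make a real response look negligible. In MCF-7 cells starved for that long, GFP dims and mCherry, which appears to be degraded in lysosomes, dims almost as much. Division removes whatever proportional loss they share, even when done cell by cell.

Experience is mixed from lab to lab, and your CHO pool may behave differently. Set up four flasks: fed, starved, and each of those with 0.1 μM bafilomycin A1. At six hours, plot green, red and their ratio. Should red stay level, use the ratio and keep an eye on both colours as you add conditions.

Should red fall enough to flatten the ratio, with bafilomycin blocking the fall, put a pool expressing mCherry-GFP without LC3 through the same feeding interruption to correct for nonspecific shifts. For each pool and colour, divide the starved mean by the fed mean. Divide the LC3 pool's fraction by the other pool's and subtract the answer from one. Judge the interruption on those two loss scores.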